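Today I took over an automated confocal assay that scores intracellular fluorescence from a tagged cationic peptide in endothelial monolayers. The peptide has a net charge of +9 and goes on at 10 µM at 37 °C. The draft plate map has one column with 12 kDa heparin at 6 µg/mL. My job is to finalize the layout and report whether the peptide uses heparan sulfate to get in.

A cell can get brighter by taking up peptide that is bound to heparin. Long chains facing surplus peptide can build large aggregates, which seem to be endocytosed well enough to raise uptake severalfold. So I can't count on that column going dark.

First I need the mixing ratio, R. The chains are at 6/12 = 0.5 µM, giving 20 peptides for each one. Next comes capacity, n. Until I can get calorimetry time, I'll divide about 55 charges per chain by nine per peptide and call it six. The draft puts me well into peptide surplus.

Does that mean a brighter column? It may not, since sparse heparin can also block cationic peptides, and it is unclear why labs differ. The essential change is therefore a dilution series. R meets n around 20 µg/mL and falls to n/3 around 60, where my blocking control should begin. I'll plate 0, 2, 6, 20, 60 and 150 µg/mL, look for a crossover, and settle replication afterward.

I also want dynamic light scattering on the peptide by itself and with 6 and 150 µg/mL. It is tempting to spin the solutions for cleaner images, but that would discard the particles I need to understand.

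Any brightening dose goes onto a second plate at 4 °C, with its own peptide-only wells because cold lowers entry anyway. With endocytosis stopped, I expect heparin to inhibit, as the remaining translocation seems to require membrane-anchored heparan sulfate. Finally, I'll try a 20-sugar fragment, expecting neither clumps nor extra signal.

If particles, cold reversal and the fragment all agree, I'll report probable aggregate endocytosis. Bright endosomes would not prove delivery to the cytosol, and heparinase-treated wells can address dependence directly. This explanation rests on few systems, so I'll keep my tag and serum conditions constant and see whether it holds here.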